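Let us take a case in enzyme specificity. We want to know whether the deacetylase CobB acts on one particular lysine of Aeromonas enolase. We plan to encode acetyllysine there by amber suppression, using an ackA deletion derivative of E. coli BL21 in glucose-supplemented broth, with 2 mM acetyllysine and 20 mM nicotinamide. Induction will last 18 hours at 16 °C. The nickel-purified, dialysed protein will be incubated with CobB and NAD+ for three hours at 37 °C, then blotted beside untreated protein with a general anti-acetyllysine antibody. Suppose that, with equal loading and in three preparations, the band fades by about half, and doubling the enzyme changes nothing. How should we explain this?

Reading a general anti-acetyllysine blot as a single-site assay assumes that the encoded residue is the protein's only appreciable acetyllysine. That is usually reasonable in ordinary expression hosts, but this culture undermines it. Without AckA, glucose-fed cells accumulate acetyl phosphate, which acetylates lysines chemically. Enolase is a lysine-rich, susceptible target, exposed here for 18 hours while nicotinamide inhibits the host's CobB. As a rough estimate, thirty lysines acetylated at a few percent each would rival the one engineered site, and the antibody need not recognise them equally.

Residual nicotinamide or insufficient CobB could also leave a partial reaction, but dialysis removes the inhibitor, and doubling the enzyme should then have increased the fading.

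The likeliest explanation is therefore a mixture of CobB-sensitive and CobB-resistant acetyllysines, with a substantial contribution from the host. The engineered site could be fully cleared over a resistant background, or untouched while other sites are cleared. The result shows neither 50% removal at that lysine nor that it is a substrate at all. Wild-type enolase made under identical conditions and blotted with and without CobB would expose the background. Targeted mass spectrometry of the peptide spanning the site, before and after treatment, would settle the question.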